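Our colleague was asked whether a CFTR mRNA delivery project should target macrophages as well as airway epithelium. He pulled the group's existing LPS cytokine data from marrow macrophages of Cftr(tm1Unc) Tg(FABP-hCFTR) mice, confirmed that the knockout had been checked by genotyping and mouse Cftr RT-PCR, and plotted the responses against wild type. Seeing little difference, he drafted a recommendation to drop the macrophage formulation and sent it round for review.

The recommendation should wait, because it rests on cells that probably contained CFTR. This strain's macrophages express the human transgene intended to protect its intestine, with RNA at roughly the normal mouse level. Both of his checks can pass without revealing that. The likely error is to overlook a real role for CFTR and abandon a useful target.

1. Replace the donors, which matters most. Use Cftr-null, F508del or G551D animals that are not gut-corrected, with wild-type littermates. If obstruction makes that impractical, delete Cftr with LysM-Cre, use Cre-matched controls, and measure how complete the deletion is. Extra mice or transgene-matched controls leave CFTR in both groups, and reordering the strain is unlikely to help.

2. Extract RNA from differentiated macrophages of the old and new lines, and treat it with DNase. Run a mouse-specific assay on the disrupted region and a second assay that detects human CFTR. Include wild-type macrophages, CFTR-positive human epithelial cells, and reactions lacking reverse transcriptase.

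3. Interpret the pair together. If the second assay recognizes both species, a signal there without a mouse-specific signal suggests the transgene. Sequence the product to exclude residual mouse RNA.

4. Estimate abundance with the cross-species assay. Subtract the reference gene Ct from the CFTR Ct to get ΔCt, subtract wild-type ΔCt from mutant ΔCt to get ΔΔCt, and calculate 2^(−ΔΔCt). Both species must amplify with similar efficiency.

5. Probe for protein with an antibody against both species, preferably beside transgene-free null cells. Point mutants may keep RNA and protein, so confirm their defect functionally.

6. Relabel the old data as coming from cells without mouse Cftr that probably express human CFTR. Repeat the LPS experiment in verified deficient cells, and then revisit the formulation decision.

The revised memo should not claim that the transgene normalized the cytokines. Its expression is well supported, but its functional effect remains unproven.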